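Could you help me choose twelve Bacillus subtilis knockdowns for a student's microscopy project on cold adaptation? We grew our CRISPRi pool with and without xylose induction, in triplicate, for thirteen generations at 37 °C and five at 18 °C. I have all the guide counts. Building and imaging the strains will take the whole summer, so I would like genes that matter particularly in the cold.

Normally people rank log2 fold changes per generation, but depletion that plateaus makes everyday essentials look cold-specific. Plot warm against cold values. Unless the trend is straight with slope 13/5, calculate doublings as n = m + log2((x + 0.5)/b), where m is culture generations, and x and b are induced and average uninduced counts per million. Align all induced samples together by cyclic LOESS. Convert the resulting n* to b × 2^(n* − m), rescaled to original depth and rounded. Shortlist from DESeq2's temperature-by-exposure interaction, using induced generations if the new slope is 13/5, or induced/uninduced if near one. Scores are relative, so measure growth before imaging.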